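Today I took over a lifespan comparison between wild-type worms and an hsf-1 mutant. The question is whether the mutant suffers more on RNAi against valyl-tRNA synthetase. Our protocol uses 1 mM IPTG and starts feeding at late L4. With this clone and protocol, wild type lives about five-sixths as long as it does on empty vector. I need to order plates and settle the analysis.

Would I need weaker induction? That becomes necessary when silencing an essential gene is so severe that even protected worms die early, leaving the genotypes indistinguishable. Here wild type loses only about a sixth of its life, so the stress is already modest and the mutant has room to do worse. I will keep 1 mM. Both strains go on RNAi and equally induced empty vector, with the usual qRT-PCR check. I will run a log-rank test on the treated groups and compare each strain's proportional loss against its own control.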